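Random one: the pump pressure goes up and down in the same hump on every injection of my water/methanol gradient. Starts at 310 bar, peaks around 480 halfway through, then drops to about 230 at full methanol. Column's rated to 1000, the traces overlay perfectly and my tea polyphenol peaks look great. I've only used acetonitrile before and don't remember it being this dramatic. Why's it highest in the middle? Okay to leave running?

Yes, leave it running, as that hump is normal. Water and methanol hydrogen bond strongly, so the mixture is more viscous than either solvent alone, and pressure follows viscosity.

- Viscosity peaks at roughly 40 to 50% methanol. Pure methanol is thinner than water, which explains the finish at 230 bar.
- Acetonitrile mixtures have a much smaller maximum, nearer the aqueous end, so you remember correctly.
- Your 480 bar is comfortable for the column, provided the pump and fittings are also rated above it.

Save today's trace as a reference and set the pressure cutoff near 600 bar, if the system allows. Investigate if the whole curve creeps up by 10 to 20% or turns ragged. Should you ever want lower pressure, warming the column to 40 °C helps, though retention will shift.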